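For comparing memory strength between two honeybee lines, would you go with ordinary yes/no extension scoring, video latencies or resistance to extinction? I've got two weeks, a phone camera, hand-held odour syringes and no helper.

I'd use yes/no scoring, with retention at 24 hours as the main comparison. It's manageable alone and tolerates the uneven timing of hand-held syringes. Latencies need a precise odour onset and only come from responders, while extinction mixes memory strength with new learning.

- Spend two days practising, then run about six cohorts of 24 to 30 bees, with both lines interleaved and coded. Aim for 60 to 70 survivors per line, enough to detect a difference of roughly 25 percentage points.
- Check sucrose responsiveness first, since differences there can masquerade as differences in memory.
- Give three trials ten minutes apart, with four seconds of odour and three seconds of 30% sucrose, overlapping by one second.
- Feed the bees that evening and keep them dark and humid.
- Test the trained odour and a novel one in balanced order (1-hexanol and nonanal work well), then confirm that each bee still extends to sucrose.

If both lines are near ceiling in practice, drop to one trial or test at 72 hours. Five extra unrewarded trials are worthwhile if persistence of responding interests you in itself.

Clamp the phone overhead with the plunger in view, so you can rescore doubtful responses and extract rough latencies later.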